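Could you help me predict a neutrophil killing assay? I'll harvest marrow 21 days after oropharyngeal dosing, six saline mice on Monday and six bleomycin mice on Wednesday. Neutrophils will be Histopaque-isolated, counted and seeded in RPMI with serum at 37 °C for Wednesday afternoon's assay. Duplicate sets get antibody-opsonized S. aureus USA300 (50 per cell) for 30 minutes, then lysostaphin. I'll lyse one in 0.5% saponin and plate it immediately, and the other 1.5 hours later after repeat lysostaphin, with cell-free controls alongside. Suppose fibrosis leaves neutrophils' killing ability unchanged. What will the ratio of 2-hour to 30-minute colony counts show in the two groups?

Lysostaphin destroys any S. aureus it can reach, so colonies come from bacteria sheltered inside intact neutrophils. The ratio corrects for initial uptake, but it measures killing only if the neutrophils stay intact. When one ruptures, its bacteria are exposed to lysostaphin and appear to have been killed by the cell.

USA300 at 50 per cell will lyse some neutrophils in both groups, which would be tolerable if they started out equally healthy. Yours will not. The bleomycin cells will be hours old, while the saline cells will have spent about two days at 37 °C. Without added survival factors, a large share of mouse marrow neutrophils, probably most, will be apoptotic or dead by then, and the remainder will function poorly.

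The ratios are therefore likely to differ even if fibrosis has no effect. The saline wells should give lower, more variable 30-minute counts. Further cell rupture will push their ratio down, mimicking better killing, while weak killing by the surviving cells will push it up. I can't confidently say which will dominate, and the cell-free controls won't separate them.

Harvest and assay both groups on the same day. If you need two days, run three mice from each group fresh each day, staggering the dosing to keep the 21-day interval, and check LDH release during infection. With cells of matched age, unchanged killing should give similar ratios.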